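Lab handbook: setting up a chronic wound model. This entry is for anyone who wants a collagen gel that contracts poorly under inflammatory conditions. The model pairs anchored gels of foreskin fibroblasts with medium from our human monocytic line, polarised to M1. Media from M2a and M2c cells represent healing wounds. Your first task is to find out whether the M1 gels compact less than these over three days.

1. Save the medium from the first 24 hours of polarisation, then wash, refeed and collect again at 48 hours. With one human line at least, early medium gives the least compaction for M1 and the most for M2c, while late medium shows no clear ranking. Late medium still reduces compaction relative to plain medium, so it can pass for an M1-specific effect.
2. Incubate each subset's polarising agents in cell-free medium for 24 hours. Early M1 medium carries LPS and IFN-γ, which together change compaction directly.
3. Equalise serum everywhere, because serum increases compaction.
4. Read gels in early, late, agents-only and plain media at 72 hours, so that you can distinguish timing from carryover.
5. Build the model on late medium if it distinguishes the subsets, since it avoids the agents. If only early medium does, and agents alone cannot mimic it, measure the factors in three early batches and mix them at their mean concentrations without agents.
6. Return the agents to a portion of each mixture, because your mixture may lack something important. Adopt the agent-free M1 mixture for the model if its supplemented portion resembles early medium more closely than agents alone do.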